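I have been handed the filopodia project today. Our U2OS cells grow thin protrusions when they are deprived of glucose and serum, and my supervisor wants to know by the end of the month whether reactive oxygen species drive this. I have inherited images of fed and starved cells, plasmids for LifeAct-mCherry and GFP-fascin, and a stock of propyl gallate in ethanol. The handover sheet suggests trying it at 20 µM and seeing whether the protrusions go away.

I should make catalase the deciding test and pair it with H₂O₂ addition. The suggested experiment could mislead me, because propyl gallate raises filopodia number in starved U2OS cells. The likely reason is that it dismutates superoxide released outside the cell. Superoxide barely crosses membranes, whereas the resulting H₂O₂ gets in, so I would be feeding the signal I meant to remove.

First, I will label with LifeAct, since extra fascin can inflate counts. I will leave out antioxidant antifades, which can dampen the response.

Second, I will rinse twice and starve for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Serum disappears too, so I need a dish with glucose restored, as well as fed controls.

Third, and most important, I will starve cells with and without 60 µg/mL catalase, adding a heat-inactivated enzyme control.

Fourth, I will keep cells in complete medium for two hours with and without 0.2 mM H₂O₂.

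Fifth, I will try 20 µM propyl gallate on fed cells, starved cells, and starved cells with catalase, with equal ethanol in their controls.

Finally, I will record number and length separately, since I expect gallate to change only number. Each independent experiment gives me a fraction inhibited from its mean counts: (starved − starved with catalase) / (starved − fed).

If catalase blocks induction and peroxide mimics it, I can argue for H₂O₂ mediation. The enzyme stays outside cells, so that would point to an extracellular pool. A gallate boost that vanishes with catalase would reinforce the argument. If catalase fails, I still cannot dismiss intracellular ROS.

The evidence behind this comes from one cell line at single doses, so I will measure the boost myself. I will also call the dismutase explanation probable, because gallate oxidizing in the medium could produce peroxide as well.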